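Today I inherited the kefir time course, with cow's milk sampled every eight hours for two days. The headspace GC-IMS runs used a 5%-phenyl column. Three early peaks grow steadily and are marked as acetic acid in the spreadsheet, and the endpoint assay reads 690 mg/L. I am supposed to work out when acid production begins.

Those rising peaks could be ethyl acetate and diacetyl, which together can pass for the acid. Even around 700 mg/L, the acid might give no signal. Other labs don't all see this overlap, so I'll run the three standards individually here.

My key control is a low-yeast kefir with at least 690 mg/L. If it lacks the peaks, I'll assay every time point for acid and provisionally rename whatever matches the aroma standards. If diacetyl and the acid share a position, I'll try the drift tube near 120 °C or borrow a polar column.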